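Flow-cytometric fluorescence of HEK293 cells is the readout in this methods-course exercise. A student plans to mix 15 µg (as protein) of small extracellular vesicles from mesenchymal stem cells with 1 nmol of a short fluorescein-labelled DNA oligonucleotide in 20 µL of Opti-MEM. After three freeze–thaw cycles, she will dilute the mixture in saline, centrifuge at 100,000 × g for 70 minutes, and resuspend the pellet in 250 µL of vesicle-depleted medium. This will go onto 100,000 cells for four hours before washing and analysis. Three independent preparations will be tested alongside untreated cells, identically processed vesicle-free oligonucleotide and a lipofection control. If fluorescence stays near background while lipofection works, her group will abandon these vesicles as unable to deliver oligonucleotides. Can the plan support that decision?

If these vesicles can't deliver, she'll see dim cells and a bright lipofection control. But could capable vesicles give her the same picture? Lipofection shows that the oligo fluoresces and the cytometer detects it, while the vesicle-free sample catches carryover. Neither tells us whether the pellet contains any cargo.

So let's estimate what gets in. One nanomole in 20 µL is 50 µM, which sounds generous. But 15 µg of protein might represent ten billion vesicles, and at 100 nm across they enclose only about 5 nL altogether. Even if freezing and thawing equilibrated their contents completely, they would capture about 0.025% of the oligo, or a quarter of a picomole. Membrane binding or freeze concentration might raise that, but a polyanion has little reason to favour a negatively charged vesicle, and equilibration could be far from complete. The spin then discards the free oligo and probably a good share of the vesicles.

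That leaves perhaps 1 nM in the medium before losses, or about a million molecules offered per cell. If the cells take up one percent in four hours, each gets around ten thousand fluoresceins, already a modest signal over autofluorescence. Poor loading and recovery could easily cut that tenfold, and fluorescein dims further in acidic endosomes, where much of the cargo would be sitting. Lipofection packages DNA efficiently and releases some into neutral compartments, so it could succeed regardless. Three preparations would simply repeat the same limitation.

A near-background result therefore couldn't support abandoning the vesicles, because they may have had almost nothing detectable to deliver. She should first measure nuclease-protected oligo in the lysed pellet against standards and the vesicle-free pellet, using a pH-insensitive label, and run the cell test once that dose is enough for modest uptake to show.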